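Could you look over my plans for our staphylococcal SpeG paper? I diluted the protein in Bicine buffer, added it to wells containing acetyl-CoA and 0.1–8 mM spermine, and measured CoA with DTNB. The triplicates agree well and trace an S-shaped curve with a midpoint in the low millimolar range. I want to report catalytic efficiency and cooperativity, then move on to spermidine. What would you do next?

I would repeat the spermine curve before interpreting it. A millimolar midpoint and an S shape are what SpeG can give when it enters the reaction without polyamine, and your efficiency could be low by around three orders of magnitude. Spermine binding at an allosteric site may be needed to ready the enzyme.

Remake your stock at 100 µg/mL in 4 mM spermine, then dilute to 40 nM monomer in 0.4 mM spermine. Take that twentyfold into solutions at twice each test concentration, covering up to 1.5 mM final and counting 10 µM final carryover. Hold these mixtures until a longer wait no longer changes the rate. Only then add an equal volume of 2 mM acetyl-CoA. Expect a much faster reaction, and trim time or enzyme to keep consumption near 10%.

Compare Hill and hyperbolic fits. I would expect a hyperbola that half-saturates at tens of micromolar. Give spermidine its own stocks, and expect some cooperativity to persist there.

How much comes from priming alone is unsettled, so include a matched enzyme-last series and describe both addition orders.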